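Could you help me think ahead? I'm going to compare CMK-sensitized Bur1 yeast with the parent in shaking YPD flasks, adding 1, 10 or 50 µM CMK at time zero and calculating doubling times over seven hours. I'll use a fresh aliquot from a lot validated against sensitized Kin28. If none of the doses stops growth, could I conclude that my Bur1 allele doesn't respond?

Most people would blame bad inhibitor, but a fresh aliquot of a validated lot makes that unlikely. I'd focus on your averaging over many hours after a single addition. A brief effect contributes little to such an average once the cells have recovered. Think of mice whose heart injury markers surge after a drug but are normal by the time they look ill, probably because release has stopped and clearance is fast.

Your doubling times could similarly describe the aftermath. In liquid, Bur1 can begin working again within 60–90 minutes, probably because more is synthesized while free CMK is lost. Even your top dose could leave a responsive strain growing, so you couldn't condemn the allele.

Spot threefold dilutions of both strains on YPD agar with 10 µM CMK, and on DMSO plates, for two to three days at 30°C. A responsive strain should barely grow on CMK, with the parent unharmed. The fading hasn't held up everywhere, so check it too: give a log-phase culture 20 µM and blot Rpb1 linker phosphorylation before dosing, at 15 minutes, and at intervals up to 90.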